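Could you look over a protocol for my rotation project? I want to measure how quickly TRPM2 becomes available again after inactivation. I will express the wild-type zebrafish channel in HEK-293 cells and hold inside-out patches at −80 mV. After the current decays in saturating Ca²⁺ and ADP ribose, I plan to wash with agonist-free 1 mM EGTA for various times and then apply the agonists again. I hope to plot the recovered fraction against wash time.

The usual first choice is an agonist-free EGTA wash, and here it is the right one. That wash can mislead with human TRPM2, which stays inactivated at the roughly 1 nM free Ca²⁺ it leaves, probably because the channel traps Ca²⁺. Before calling the human channel intrinsically irreversible, one would try ligand-free, Mg²⁺-free 10 mM CDTA, although the partial return in that solution is known only from an example and has not been quantified. Your channel is from zebrafish, and it recovers fully in ordinary EGTA.

1. Keep 10 µM dioctanoyl-PIP₂ in the bath throughout to maintain PIP₂, along with 200 µM AMP to block endogenous currents. Hold temperature and voltage constant across patches.
2. Record the baseline, then apply about 110 µM Ca²⁺ and 32 µM ADP ribose. Note the peak and wait for the decay to finish.
3. Switch to 1 mM EGTA with no added Ca²⁺. Make sure the solution exchanges completely, since cytosolic Ca²⁺ slows recovery of this channel.
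4. Leave ADP ribose out of the wash. Zebrafish TRPM2 recovers about twice as fast without it, although recovery is nearly complete either way.
5. After the chosen interval, apply the agonists for 1–2 s. Divide the baseline-subtracted response by the baseline-subtracted first peak.
6. Repeat over a range of intervals, extending them until the response levels off. Avoid packing many test pulses into one wash, because pulses can inactivate channels again and make recovery look smaller. Inactivate fully before timing each new interval.
7. Plot the fraction against wash time, and fit an exponential if it describes the points. State the wash composition alongside the result.

You have no need for a stronger chelator or a comparison of chelators. Go ahead with 1 mM EGTA as planned.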